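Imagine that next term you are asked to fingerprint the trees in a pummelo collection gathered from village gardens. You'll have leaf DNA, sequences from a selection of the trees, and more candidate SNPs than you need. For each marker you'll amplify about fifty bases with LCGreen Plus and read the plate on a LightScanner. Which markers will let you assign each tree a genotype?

You've all learned that a primer's 3' end is what counts. Here, the other end counts too. A pummelo heterozygous at your SNP and also beneath a primer's 5' end can give a curve you'll struggle to call. We suspect the mismatched allele gets under-amplified, but we can't exclude an additional copy of the locus.

So line up your sequences and choose markers where both primers lie entirely on invariant bases. Then count the heterozygote shapes. You want one. If you see two, and see them again on repeating, drop that marker and take another.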